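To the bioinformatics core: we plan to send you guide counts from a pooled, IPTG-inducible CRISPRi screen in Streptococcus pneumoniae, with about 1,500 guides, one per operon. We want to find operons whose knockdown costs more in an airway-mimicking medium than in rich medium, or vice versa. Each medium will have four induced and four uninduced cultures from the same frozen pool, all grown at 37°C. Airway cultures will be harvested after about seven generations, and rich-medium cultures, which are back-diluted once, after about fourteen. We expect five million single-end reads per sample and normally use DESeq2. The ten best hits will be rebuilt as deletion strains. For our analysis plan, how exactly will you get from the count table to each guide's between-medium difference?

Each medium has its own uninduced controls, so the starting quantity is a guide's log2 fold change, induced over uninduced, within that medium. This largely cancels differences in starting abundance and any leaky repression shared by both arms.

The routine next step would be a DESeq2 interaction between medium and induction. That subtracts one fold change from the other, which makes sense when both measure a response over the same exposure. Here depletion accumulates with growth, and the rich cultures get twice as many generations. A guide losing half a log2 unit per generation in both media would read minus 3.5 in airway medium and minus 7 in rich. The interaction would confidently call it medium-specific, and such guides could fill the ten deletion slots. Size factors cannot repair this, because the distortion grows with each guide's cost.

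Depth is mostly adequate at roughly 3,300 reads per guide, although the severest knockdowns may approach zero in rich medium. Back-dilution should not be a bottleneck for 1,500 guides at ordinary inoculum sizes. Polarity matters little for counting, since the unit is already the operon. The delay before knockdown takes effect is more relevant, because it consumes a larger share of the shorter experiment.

Would an equal cost then really produce twice the depletion? With a two-generation delay, the effective exposures would be five and twelve. A guide that bottoms out in both media would instead give a ratio near one. The conversion may therefore vary with knockdown strength, which risks false hits under any fixed divisor. Only the counts can show the actual shape, so the correction should be fitted to them.

I will convert counts to counts per million and average each medium's uninduced cultures as the baseline. In each induced sample, a strain's doublings will be the culture's generations plus log2 of its abundance over baseline, using a small pseudocount. I will align these across all eight induced samples by cyclic LOESS, convert back to counts, restore the original read totals and round.

The between-medium difference will be the DESeq2 medium-by-induction interaction on those counts and the unchanged uninduced ones. Since alignment also matches the overall scale, induction can be coded as on or off. I will verify that interactions centre on zero at every depletion level and exclude guides floored in both media. I am reasonably confident, provided most operons behave alike in the two media.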